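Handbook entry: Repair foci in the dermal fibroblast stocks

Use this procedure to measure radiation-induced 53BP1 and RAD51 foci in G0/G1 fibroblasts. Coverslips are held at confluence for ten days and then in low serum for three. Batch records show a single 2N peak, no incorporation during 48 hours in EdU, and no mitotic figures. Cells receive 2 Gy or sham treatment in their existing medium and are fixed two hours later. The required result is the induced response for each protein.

1. Compare irradiated coverslips directly with matched shams, and assign the difference to G0/G1. That assignment needs extra support in growing cultures, where cells damaged in G2 or mitosis can divide and be counted as G1. There, a parallel culture is held in nocodazole from before exposure until fixation. The batch records show that these fibroblasts are not dividing, so there is no source of newborn daughters and no block is needed.

2. Take both sets from one batch and leave them in their existing medium. Carry the shams to the irradiator too, so that handling and time outside the incubator are the same.

3. Fix both sets at two hours and stain them together for 53BP1, RAD51 and DNA. Foci change with recovery time, and staining varies between sessions. Include a known RAD51-positive slide, because resting cells are expected to show little RAD51 and a blank result is only meaningful if the antibody worked.

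4. Choose fields in the DNA channel and image everything with the same unsaturated settings. This keeps bright foci from influencing which cells are sampled. Leave out overlapping or fragmented nuclei, which cannot be measured reliably.

5. Score about 200 nuclei per condition in each of three independent experiments, using coded files and a threshold set in advance. Record foci per nucleus and the fraction of positive nuclei. Where foci touch, multiply total focus area by mean focus intensity for each nucleus, since counts would understate the signal.

6. Subtract the sham value from the irradiated value within each experiment, because resting fibroblasts have some spontaneous foci. Report the mean and spread of the three differences.

7. Describe the result as the response of quiescent G0/G1 fibroblasts at this dose and time. Foci show that a protein has accumulated, so a claim of completed repair needs a separate assay.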